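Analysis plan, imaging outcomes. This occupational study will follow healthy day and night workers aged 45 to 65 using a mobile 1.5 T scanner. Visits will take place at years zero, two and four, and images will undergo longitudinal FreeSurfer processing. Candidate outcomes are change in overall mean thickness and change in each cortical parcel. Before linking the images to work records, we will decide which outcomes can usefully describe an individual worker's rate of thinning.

Averaging across the healthy adult cortex reduces true slope variance and error variance in similar proportions. The mean will therefore receive no automatic preference.

Every outcome will be scored as S/(S + E/8), reflecting our schedule. S will be the variance of covariate-adjusted annual percentage slopes in comparable adults with at least four scans spanning over four years. E will be half the variance of percentage differences between rescans a week apart, including some on our scanner. Because rankings generalise poorly, we will report scores using several sources for each component.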